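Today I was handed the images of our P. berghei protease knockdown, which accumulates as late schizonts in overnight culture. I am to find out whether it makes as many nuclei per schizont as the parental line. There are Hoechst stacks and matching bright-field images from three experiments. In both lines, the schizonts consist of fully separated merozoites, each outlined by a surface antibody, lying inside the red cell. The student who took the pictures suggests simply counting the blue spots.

Can I treat a spot as a nucleus? That goes wrong in schizonts arrested before segmentation, where segregated chromosome sets may still share an envelope. For those I would need separate counts of Giemsa nuclei and Hoechst foci.

These parasites, though, have already formed individual merozoites. The final nuclear division accompanies segmentation, so each nucleus now holds one genome, and the student's suggestion is sound. I will count spots through each stack, report nuclei per schizont, and compare the knockdown with its parent across the three experiments.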